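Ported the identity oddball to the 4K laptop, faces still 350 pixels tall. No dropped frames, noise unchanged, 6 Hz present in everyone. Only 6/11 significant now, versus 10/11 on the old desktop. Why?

My best bet is that the faces are now much smaller. At native resolution, 350 pixels is about 9.7 cm on a 24-inch 1080p monitor but only 3.1 cm on a 15.6-inch 4K laptop. At 80 cm, that is a drop from roughly 7 degrees to just over 2. Small faces still drive a 6 Hz response, but the oddball weakens sharply while noise stays the same, probably because the detail that distinguishes identities is harder to see in one glance.

I'd check these in order:

1. Measure face height and viewing distance on both setups. Use a ruler, because display scaling can change what is drawn. Match the old visual angle or, if the desktop is gone, aim for about 7 degrees, where detection levels off. On that example laptop, this means about 820 pixels at 60 cm. Use the high-resolution originals, scale the cross and keep it at the same spot on the face, and specify sizes in degrees from now on.

2. If size already matches, compare luminance and contrast. Different gamma, automatic dimming or screen tilt can wash out facial detail. Run on fixed brightness with HDR and adaptive contrast off, raise the screen to eye level, and match the displays with a photometer.

3. Confirm the sequence survived the port. The 6 Hz peak is reassuring about timing, but check in the logs that the identity changes at the intended interval and that the random size variation is unchanged.

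4. Allow for sampling variation. With different participants, 10/11 versus 6/11 could be chance (Fisher's exact p is about 0.15). Summed, baseline-subtracted occipitotemporal amplitudes will tell you more than pass counts.

The quickest test is to run three or four people on the laptop at both the current and corrected sizes, with four one-minute sequences each in alternating order. If amplitude recovers, keep the larger size and analyse the 11 small-face recordings separately. If it doesn't, run the same people on both machines without removing the cap, which separates a display problem from a difference between samples.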